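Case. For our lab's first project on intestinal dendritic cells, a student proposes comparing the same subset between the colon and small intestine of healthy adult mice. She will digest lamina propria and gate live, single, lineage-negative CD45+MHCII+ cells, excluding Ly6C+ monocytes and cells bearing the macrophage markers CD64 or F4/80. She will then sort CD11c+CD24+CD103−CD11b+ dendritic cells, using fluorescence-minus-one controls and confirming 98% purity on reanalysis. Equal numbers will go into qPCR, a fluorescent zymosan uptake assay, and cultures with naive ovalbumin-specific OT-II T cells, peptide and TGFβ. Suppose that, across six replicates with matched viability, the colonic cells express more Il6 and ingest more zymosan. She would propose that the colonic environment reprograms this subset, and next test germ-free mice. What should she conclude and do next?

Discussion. Six replicates would persuade me that the two sorted populations differ. Reprogramming requires more, namely that they are the same kind of cell, so I need to ask what each step actually delivers to the tube.

Could the antibodies create the difference? Some CD11b antibodies block complement receptor 3, which helps bind zymosan, but both samples get the same stain, so that is a weak explanation for a colonic excess. Viability is matched. Eosinophils carry CD11b, CD24 and some CD11c in the gut, but the MHCII and F4/80 gates should remove most of them.

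Digestion is harder to dismiss. It is also a warm incubation with microbial products, which are more abundant in the colon, and Il6 responds quickly. That could inflate the transcript difference, though I find it less convincing as the whole explanation for greater uptake.

Then there is the gate itself. CD11c, MHCII and CD11b are shared with macrophages, and CD24 is not lineage specific. Everything therefore depends on all monocyte-derived cells displaying Ly6C, CD64 or F4/80 in both organs. From my knowledge of gut phagocytes, rather than from these data, the CD103−CD11b+ compartment is heterogeneous and those exclusions are imperfect. A macrophage-like population present mainly in the colon would give both more Il6 and more ingestion without any dendritic cell changing. Fluorescence-minus-one controls only place boundaries, and 98% purity only shows that cells fall inside them again. OT-II responses would not settle identity, because peptide bypasses processing and a dendritic cell fraction could drive the whole culture. Germ-free mice could lose either a program or a population, leaving the same ambiguity.

I think a mixture is a substantial risk, although unproven. She should conclude only that cells within this gate differ by site, and postpone the germ-free work. Next she should add CD26 and CD88, with CD14 to resolve further heterogeneity, and repeat the assays on matched CD26+CD88− fractions, digesting both tissues identically with a transcription inhibitor in the qPCR aliquots only. If the difference survives within matched dendritic cells, environmental reprogramming becomes worth testing.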